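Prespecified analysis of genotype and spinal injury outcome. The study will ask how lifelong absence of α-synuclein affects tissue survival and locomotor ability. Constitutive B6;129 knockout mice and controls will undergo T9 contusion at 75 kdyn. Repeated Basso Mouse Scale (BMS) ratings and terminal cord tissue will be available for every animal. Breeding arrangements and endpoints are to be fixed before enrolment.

Convention treats BMS as a summary of both walking and tissue protection, but in this model the two point in opposite directions. These knockouts retain more axons just above the lesion centre than controls while stepping worse from day 7, by up to about two points. Baseline scores and post-injury movement time are normal and give no warning.

We will therefore use two primary endpoints, axon counts and drug-free BMS, and infer neither from the other. Controls will be true wild-type littermates, since separate breeding would confound genotype with background. Blinded observers will score days 7 and 14. If no gap appears, ordinary BMS will complete the behavioural analysis.

A gap will trigger a test of unused capacity on those days. After drug-free scoring, both genotypes will receive 1 mg/kg of the dopamine D1/D5 agonist SKF-81297 intraperitoneally, with blind rescoring 15 minutes later. We will calculate each animal's gain as the later score minus the earlier one, and tabulate sole stepping, defined as BMS of at least 4. Movement time with and without drug will assess general stimulation.

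In this line, the drug briefly raises knockouts to near control scores on day 7. Its day 14 effect is about one point, sufficient for non-steppers to step. Control scores and movement time are unaffected.

Because controls begin higher, this response cannot establish inadequate dopamine as the cause. Our first attempt to resolve that will add equally low-scoring wild types and randomize both genotypes to drug or vehicle. Comparable vehicle gains will raise suspicion of retesting. Equal drug gains will be reported as general facilitation. Larger knockout gains will prompt measurement of lumbar dopamine release before any causal claim. Absent gains will prompt dose and lesion checks, with no cause assigned.

The final report will present drug-free recovery curves alongside axon counts, with challenge scores in a separate table.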